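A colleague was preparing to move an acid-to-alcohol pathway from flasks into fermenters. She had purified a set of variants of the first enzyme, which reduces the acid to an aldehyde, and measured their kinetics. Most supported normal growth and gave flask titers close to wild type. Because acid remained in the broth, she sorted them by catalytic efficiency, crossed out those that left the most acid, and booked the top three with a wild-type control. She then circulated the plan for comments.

The control and the kinetics are sound, but the shortlist tests only whether more activity helps. Aldehyde that forms faster than it is consumed can damage cells and enzymes, or return to acid at the expense of ATP and NADPH. Unconverted acid is thus compatible with either too little or too much activity. Because flasks carry less flux, the best fermenter strain could be among those she crossed out.

She should restore every variant that grew normally and held its titer within replicate scatter of wild type. Next she should compute v = kcat × S/(Km + S) for a range of credible substrate concentrations S, keeping kcat/Km as a second comparison. The key change is to give one vessel to the slowest of these, even if it is around tenfold less efficient. The other two should hold the leading flask producer and a variant from the largest gap in activity.

She should then follow biomass, acid and product through each run, measuring aldehyde if feasible. Better growth and conversion from the slow variant would point to overload, and lowering expression would test that independently. The evidence is too sparse to assume slower is better, so the winner needs replication and a fed-batch test.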